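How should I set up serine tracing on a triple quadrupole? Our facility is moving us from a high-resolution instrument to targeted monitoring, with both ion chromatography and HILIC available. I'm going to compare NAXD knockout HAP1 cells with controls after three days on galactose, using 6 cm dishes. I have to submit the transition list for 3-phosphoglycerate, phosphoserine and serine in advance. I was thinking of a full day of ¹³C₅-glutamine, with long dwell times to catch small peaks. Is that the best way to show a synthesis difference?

Best answer: You will gain more by changing the labeling than the dwell times. Glutamine does detect the block, but only a limited amount of its label reaches 3-phosphoglycerate, whichever detector you use.

Leave the cells in their galactose medium and add [U-¹³C₆]glucose for just 10 or 30 minutes, after a small pilot to choose the concentration. Both lines then label 3-phosphoglycerate well and to a similar extent, and the knockout passes less label into phosphoserine and serine. Don't switch the cultures to growth on glucose, where the knockout loses its raised 3-phosphoglycerate and depleted phosphoserine.

Wash the ion chromatography dishes with warm 100 mM HEPES and the HILIC dishes with PBS, then extract with 4:1 methanol/water at −20 °C. Use ion chromatography for the two phosphorylated compounds and HILIC for serine.

Submit transitions covering M+0, M+1, M+2 and M+3 for each compound. After natural-abundance correction, divide M+3 by the total of all four. The gap need not equal the size of the defect on galactose alone, so present it as reduced serine synthesis in the knockout during the pulse.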